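Molecules often owe part of their binding to neighbours that add contacts or hold them in position. Strip those away, and a real interaction can be overlooked.

The Tat machinery, which carries proteins across a bacterial membrane, is nearly idle when rebuilt with phospholipids and an energy source. It also requires the membrane glycolipid MPIase, which probably gathers its cargo and is probably lost during rebuilding.

In a variant of the protease inhibitor alpha-1-antitrypsin, an inner fucose sugar promotes binding to elastase. After the outermost sugars are removed, the fucose confers no benefit, probably because its role was to orient them.

Practice case

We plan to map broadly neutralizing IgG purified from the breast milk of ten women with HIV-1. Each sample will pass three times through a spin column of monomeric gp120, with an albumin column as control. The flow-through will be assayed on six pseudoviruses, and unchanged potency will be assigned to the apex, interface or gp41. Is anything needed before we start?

This plan also lets a pared-down preparation speak for the original.

| System | Simplified form | What may be missed |
|---|---|---|
| Bacterial membrane | Rebuilt vesicle | Transport |
| Intact inhibitor | Trimmed protein | Fucose effect |
| Viral Env trimer | gp120 column | N332 antibodies |

The rows share a pattern, though the mechanism for Env is unproven. Missed antibodies would be credited to other sites.

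Activity that escapes gp120 can still depend on the N332 supersite. Evidence from plasma is mixed, and milk IgG needs its own check. Before starting, reserve enough of every sample to test single and double supersite glycan knockouts beside their parent pseudoviruses. Compare these results with the column's, and accept consistent potency losses in at least four backgrounds even when the column removes nothing.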